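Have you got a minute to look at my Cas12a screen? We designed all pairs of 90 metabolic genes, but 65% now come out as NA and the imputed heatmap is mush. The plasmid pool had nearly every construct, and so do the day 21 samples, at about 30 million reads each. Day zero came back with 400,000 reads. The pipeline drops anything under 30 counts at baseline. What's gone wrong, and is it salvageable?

Your day zero sample is undersequenced, and the screen is very likely salvageable. Ninety genes make 4,005 pairs, so 400,000 reads gives about 100 per pair. Split among several constructs each, most fall below your cutoff of 30.

Rerun with the plasmid pool as the baseline, filter on its counts, and turn imputation off. Plasmid is a standard reference, though it misses any bottleneck at transduction. Check that known essentials drop out, neutral controls stay centered and replicates agree. Don't filter on day 21 counts, or you'll lose real synthetic lethals.

If you want a true day zero, resequence that library to 20 to 30 million reads, provided it was simply underloaded. If its PCR yield was poor, reamplify from genomic DNA at about 500 cells per construct.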